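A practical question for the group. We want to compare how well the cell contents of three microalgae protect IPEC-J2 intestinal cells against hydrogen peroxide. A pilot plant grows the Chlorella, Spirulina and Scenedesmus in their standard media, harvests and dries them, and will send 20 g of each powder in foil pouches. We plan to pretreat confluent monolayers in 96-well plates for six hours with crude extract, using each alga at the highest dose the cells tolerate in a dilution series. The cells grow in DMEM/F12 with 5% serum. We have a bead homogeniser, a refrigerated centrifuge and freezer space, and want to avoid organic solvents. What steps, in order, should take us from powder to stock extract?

Begin with what will be in the pouches. Harvested algae are a wet paste, and drying leaves the salts from any trapped medium in the powder. Standard Spirulina medium is rich in bicarbonate and strongly alkaline, whereas the usual media for the other two are much more dilute. Water will extract those salts along with the cell contents.

That matters because tolerance sets your dose. Cells respond to salinity and pH as well as to algal compounds, so leftover medium could cap the Spirulina dose and distort your ranking. Washing the powder is tempting, but drying damages membranes, and you could discard the contents you want. The washing belongs before drying.

Other worries are smaller. Chlorella and Scenedesmus have tough walls, but bead milling suits them, and cooling limits heat damage. Water recovers fatty antioxidants poorly, which simply makes this a comparison of aqueous extracts. Serum is common to every well. Extract left in the wells, however, could destroy peroxide directly and mimic cellular protection.

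So first have the plant rinse the fresh biomass briefly in clean water before drying it. Suspend one gram of each powder in 20 mL of cold sterile water and let it hydrate for 30 minutes in dim light. Mill with 0.5 mm beads for about ten 30-second bursts, cooling on ice between them. Centrifuge at about 12,000 g for 20 minutes at 4°C, then pass the supernatant through a 0.22 micrometre low-binding filter. Dry and weigh a portion to establish the concentration, and freeze the rest in dark, single-use aliquots, ideally at minus 80°C.

I would use that procedure for all three algae, with two precautions. Confirm that the top doses leave the culture medium's pH and osmolality near normal, and rinse the monolayers before adding peroxide. I am fairly confident it will give usable stocks. Salt carryover remains only a risk, but it is easiest to prevent before shipment.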